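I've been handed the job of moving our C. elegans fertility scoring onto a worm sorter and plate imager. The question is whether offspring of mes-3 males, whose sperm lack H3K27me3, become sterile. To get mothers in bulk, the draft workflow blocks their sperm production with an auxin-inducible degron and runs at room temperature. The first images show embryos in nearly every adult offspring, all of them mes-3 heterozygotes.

I can't credit zygotic MES-3 yet, since heterozygotes are mostly sterile in the sensitized cross. That reportedly takes mes-3/+ mothers homozygous for fem-2(ts), so our degron may stop selfing without sensitizing anything. I need those mothers, picked from daughters of L4s moved to 24 °C. I'll mate them to homozygous or heterozygous mes-3 brothers, keep matings and offspring at 15 °C, and image them beside our current animals. Evidence about substitutes is scant. If only the fem-2 cross shows sperm-dependent sterility, I'll test maternal background and rearing temperature separately.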